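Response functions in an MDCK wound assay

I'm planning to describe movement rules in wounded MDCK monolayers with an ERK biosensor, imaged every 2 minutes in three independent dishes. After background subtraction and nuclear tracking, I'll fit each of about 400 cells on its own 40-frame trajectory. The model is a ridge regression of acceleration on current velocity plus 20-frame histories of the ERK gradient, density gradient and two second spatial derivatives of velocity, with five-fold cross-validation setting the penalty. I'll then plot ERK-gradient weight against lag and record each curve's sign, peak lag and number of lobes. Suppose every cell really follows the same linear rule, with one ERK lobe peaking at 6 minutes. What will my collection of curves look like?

A 40-frame trajectory with a 20-frame history leaves about 20 usable observations. The model has 81 coefficients: four histories of 20 lags, plus velocity. Each fit can therefore constrain at most about a quarter of the coefficient combinations, and effectively fewer, because successive histories overlap and the signals vary smoothly.

The main risk is that curve shape reflects the particular stretch of data sampled. Ridge regression builds its solution from weighted sums of the cell's own input histories. Since ERK activity travels in waves, those histories have crests and troughs, which the fitted curve inherits. Density and velocity follow the same waves and will absorb some of the ERK weight. For this to be harmless, the true lobe would have to lie almost wholly within the few patterns each cell sampled, which is unlikely even without measurement noise. Cross-validation cannot supply the missing information, and with about four correlated observations per fold, its chosen penalty will vary erratically.

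Illumination and biosensor loading could add variation through bleaching or unequal signal quality. With modest exposure and a ratio readout, these should mostly affect amplitude and noise, and eliminating them would leave the fitting problem intact.

The collection will therefore look heterogeneous despite the shared rule. Some curves will have one displaced or broadened lobe, others two or three, and some will be inverted or nearly flat. Many will look smooth enough to suggest distinct cell types, while peak lags scatter widely, with perhaps a loose excess near 6 minutes. Even their average may be distorted. The better approach is to fit one kernel jointly to the roughly 8,000 observations, validating on held-out dishes. Before interpreting any individual differences, apply a single 6-minute kernel to the measured inputs, add realistic noise and repeat the per-cell fits to see how much diversity the method creates.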